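Macrophages differentiated from a monocyte line on plastic can survive poorly when encapsulated in a photopolymerized PEG hydrogel, so differentiating first can leave you with few live cells. The same line, encapsulated as monocytes and differentiated in place, stays highly viable for a week and acquires macrophage markers. Conditions that suit one cell state should not be assumed to suit another.

This applies to THP-1 cells in one soft, protease-degradable PEG-norbornene gel, and the size of the loss isn't established. Results differ between labs, so check survival in your own system. Macrophages may be more sensitive to the radicals generated during curing, or they may be injured when detached from plastic. A different cure or harvest method might therefore change the outcome.

With a monocyte line in a similar gel, encapsulate first by default. This avoids both detaching macrophages and exposing them to the cure, but requires extra gels to confirm differentiation.

1. Suspend monocytes at 5 million/mL in precursor containing 7 mM norbornene groups on eight-arm PEG, 5 mM degradable linker thiols, 2 mM laminin-derived adhesion peptide and 2 mM LAP photoinitiator.
2. Cure with 365 nm light at 10 mW/cm² for 2 minutes.
3. Incubate each gel in 500 µL of RPMI culture medium with 200 nM PMA for 72 hours, keeping some gels without PMA as controls. Wash twice before stimulation.
4. Assess viability by live/dead staining on days 1, 3 and 7.
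5. To confirm differentiation, digest four gels in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes, then pellet at 150 × g for 5 minutes. Measure CD11b and CD68 by flow cytometry against untreated controls and macrophages differentiated on plastic.

To check whether order matters in your system, cast about three gels each way, and measure viability before casting and on days 1 and 3. Replate some harvested macrophages too. If these also die, improve the harvest or PMA treatment. If both orders fail, troubleshoot the gel and cure.

Differentiating on plastic remains right when cells will be assayed in the same well, or when they already survive and function well in your gel. Seeding them onto cured, washed gels avoids the cure but still requires detachment, so check their survival after seeding. If your design requires encapsulating differentiated macrophages, compare both orders before ruling them out. Should they die only in the gel, other adhesion ligands or curing conditions are the first things to try, though neither is a proven remedy. If either order suits the experiment, encapsulate monocytes and differentiate them in place.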